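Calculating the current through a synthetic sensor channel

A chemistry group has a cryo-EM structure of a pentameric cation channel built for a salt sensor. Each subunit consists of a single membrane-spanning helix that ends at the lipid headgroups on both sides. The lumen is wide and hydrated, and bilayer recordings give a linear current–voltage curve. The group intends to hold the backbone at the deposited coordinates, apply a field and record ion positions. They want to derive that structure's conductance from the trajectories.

An ion must reach the pore, cross it and leave, so approximately R = R_entry + R_pore + R_exit.

In receptors with a large extracellular domain, R_entry can depend on narrow gaps between subunits. Freezing an overly compact domain then suppresses inward current, which justifies about a microsecond of free relaxation before restraining. These helices, however, end at the headgroups. Both mouths face bulk solution, and there is no extracellular domain to obstruct entry. The group can restrain the deposited backbone as planned after ordinary equilibration.

A uniform field across a box of height Lz produces a voltage V = E·Lz. Moving a charge q through an axial distance Δz takes work qVΔz/Lz from the field, equivalent to passing charge qΔz/Lz around a circuit. Summing over ions with unwrapped coordinates and dividing by elapsed time t gives

I = Σ qᵢΔzᵢ / (Lz·t).

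Over long runs, this approaches Ne/t for N net crossings by monovalent cations, where e is the elementary charge.

Run replicates at positive and negative voltages, obtain the conductance from the slope of I against V, and compare both polarities with the recordings.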